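A worm embryologist who sees two gut nuclei move from left and right to top and bottom naturally assumes that their cells have rotated. Yet nuclei can move while the cells stay put, making an almost universal defect look minor until membranes are labelled. A conspicuous component can reach its destination without the cell being remodelled around it.

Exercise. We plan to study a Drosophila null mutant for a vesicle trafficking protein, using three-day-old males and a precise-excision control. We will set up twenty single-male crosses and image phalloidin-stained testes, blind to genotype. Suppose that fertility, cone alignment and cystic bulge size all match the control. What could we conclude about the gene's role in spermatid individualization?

Solution. Movement is again being used to infer where cell boundaries lie, although one can occur without the other changing. The cones correspond to the nuclei, and the unseen spermatid membranes to the gut cell outlines. Offspring add little, since they can come from whichever cysts succeed. The error would favour declaring the gene unnecessary.

Conclude only that males are fertile and cone movement appears normal. All three observations are compatible with complete failure in roughly half the cysts, although few mutants are known to behave so. To go further, examine cross-sections from several males of each genotype by electron microscopy. Use only mature cysts, central and with differentiated mitochondrial derivatives, because young ones normally share cytoplasm. Record whether each axoneme has its own surrounding membrane. Give cytoplasm removal a second score, since enclosed spermatids can still retain large fingers of it.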